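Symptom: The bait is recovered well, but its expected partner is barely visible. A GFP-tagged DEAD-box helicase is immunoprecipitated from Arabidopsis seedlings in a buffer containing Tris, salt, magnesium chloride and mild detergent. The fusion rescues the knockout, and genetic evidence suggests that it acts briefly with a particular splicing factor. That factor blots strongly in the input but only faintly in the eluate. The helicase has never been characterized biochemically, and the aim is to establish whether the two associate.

ATP turnover may be releasing the partner. Keep the wild-type bait, since a borrowed motif II E→Q mutation can weaken protein binding even when it clamps RNA. Try lysing and washing with 1 mM EDTA instead of magnesium, adding no ATP, to stall hydrolysis. Alongside, test 5 mM magnesium acetate alone and with ATP or AMP-PNP, because nucleotide secures some partners and dislodges others. Divide partner signal by recovered bait and choose the best enrichment over a GFP-only control. Chelation has support from few helicases, so let this blot decide.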